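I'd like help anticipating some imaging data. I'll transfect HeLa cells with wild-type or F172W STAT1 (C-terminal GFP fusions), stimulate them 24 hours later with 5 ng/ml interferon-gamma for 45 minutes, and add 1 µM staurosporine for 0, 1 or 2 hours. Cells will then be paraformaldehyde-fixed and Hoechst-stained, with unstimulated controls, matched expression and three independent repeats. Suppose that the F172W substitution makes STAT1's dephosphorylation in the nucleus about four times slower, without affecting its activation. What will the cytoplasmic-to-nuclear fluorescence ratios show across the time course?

Phosphorylated STAT1 enters the nucleus and must be dephosphorylated to leave. Staurosporine stops further JAK phosphorylation, so the return to the cytoplasm largely tracks dephosphorylation. GFP can slow shuttling somewhat, but both proteins carry the same tag, far from residue 172 in sequence, so it is unlikely to create or hide a fourfold difference.

Unstimulated cells should have similar ratios, around one or above. After interferon, both will fall well below one, the mutant perhaps further. With staurosporine, wild-type should recover substantially by 1 hour and be near its resting ratio by 2 hours. F172W should remain mostly nuclear at 1 hour and recover only partly by 2, giving clearly lower ratios at both times.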